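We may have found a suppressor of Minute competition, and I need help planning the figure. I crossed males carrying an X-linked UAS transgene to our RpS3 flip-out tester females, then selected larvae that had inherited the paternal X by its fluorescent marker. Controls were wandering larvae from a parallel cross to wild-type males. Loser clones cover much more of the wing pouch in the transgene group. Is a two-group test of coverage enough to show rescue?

A father's X goes to his daughters, so your transgene group is female while your controls presumably include both sexes. Minute clones cover substantially less of the pouch in males. Those males pull the control mean down, which could produce your apparent rescue even if the transgene does nothing.

Repeat the experiment with female controls, sexed before dissection and heat-shocked alongside the transgene larvae. Calculate loser area divided by pouch area for each animal, and compare genotypes within each batch. Moving FLP to an autosome is no substitute, because the gap persists there, although neutral clones do not show it. This evidence comes from one laboratory, and you can check it by dissecting control brothers from the same vial.

Give apoptosis its own panel. Image the whole depth, then score the fraction of dying losers within 8 µm of winners and in clone centres. Border death shows no detectable sex difference. If transgene females show both greater coverage and less border death than control females, you have good support for suppression.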